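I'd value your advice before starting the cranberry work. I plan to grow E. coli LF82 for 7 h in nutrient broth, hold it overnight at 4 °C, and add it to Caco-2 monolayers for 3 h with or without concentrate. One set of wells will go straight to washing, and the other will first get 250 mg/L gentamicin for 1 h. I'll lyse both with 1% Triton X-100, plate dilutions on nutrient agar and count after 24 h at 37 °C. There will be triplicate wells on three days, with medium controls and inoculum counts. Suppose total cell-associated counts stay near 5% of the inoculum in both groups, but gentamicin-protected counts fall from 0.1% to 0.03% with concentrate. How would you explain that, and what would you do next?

Your protected fraction falls from 2% to 0.6% of cell-associated bacteria, so any artefact would have to remove about 70% of the protected count only in cranberry wells while sparing the total.

Triton could in principle kill bacteria during lysis, but the E. coli outer membrane tolerates brief exposure to 1% well. Any common loss cancels between groups, and if cranberry sensitised the bacteria to detergent, your totals should fall too. The same reasoning covers clumping by cranberry tannins or carryover onto the agar. The broth and cold hold may affect piliation and motility, but both groups share that inoculum.

Gentamicin deserves more thought because only the protected counts depend on it. Your dose is high, but little enters intact cells in an hour. Residual acidity or tannin binding would weaken it and raise counts, the opposite of your result. The concentrate could lower counts by making Caco-2 cells leaky to gentamicin, but it would have to compromise most infected cells. That is unlikely at a tolerated dose in buffered medium, and steady totals argue against wholesale detachment during washing, although they don't measure leakiness.

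I would read this as roughly 70% less invasion with no detectable change in adhesion. Internalised bacteria are such a small share of the total that losing them would not visibly move the 5%. Next, I would pretreat the bacteria and the monolayers separately, washing before infection, to find which partner the concentrate acts on. Include a dose series, pH-matched medium, a dye-exclusion check on the monolayer and bacterial counts after 3 h in concentrate alone. Also add concentrate only after entry and gentamicin treatment. If counts then hold steady, you have separated reduced entry from poorer intracellular survival.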